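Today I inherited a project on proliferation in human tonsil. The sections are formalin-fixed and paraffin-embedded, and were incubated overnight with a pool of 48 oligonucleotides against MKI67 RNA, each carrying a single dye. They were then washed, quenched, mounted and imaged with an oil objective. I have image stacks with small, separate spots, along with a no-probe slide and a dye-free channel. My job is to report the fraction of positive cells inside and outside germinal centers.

The dyes sit directly on the probes, so this is ordinary single-molecule FISH with no amplification. Had the overnight step been HCR with 60 nM hairpins, I would worry about nonspecific amplification and try 6 nM for the same duration. These slides never saw a hairpin, and diluting the probes tenfold by analogy could simply cost me real spots. I will use the images as they are, exclude autofluorescent cells, set spot detection against the control, and count per cell before comparing the two regions.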